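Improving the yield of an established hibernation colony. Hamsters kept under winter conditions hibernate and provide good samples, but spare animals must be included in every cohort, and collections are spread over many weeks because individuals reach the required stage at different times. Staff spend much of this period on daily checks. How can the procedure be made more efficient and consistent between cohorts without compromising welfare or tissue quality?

For Syrian hamsters, I would pilot food restriction, since shortage triggers hibernation and can bring most animals in together after about a month of cold. Give three weeks at 5 °C with short days and normal feeding, aiming for 115 to 135 g, as heavier animals often hibernate poorly. Clear hoards, then feed 10 g, 5 g the next day and 3 g daily thereafter, with water throughout. Keep the full acclimation, which brown fat probably needs for rewarming. Failed arousals can kill, so get specific approval and agree weight-loss and bout-length limits for rewarming and refeeding.

If underfeeding would confound your samples, feed freely and give about eight weeks of short days (8 hours of light) at 20 °C before lowering to 5 °C. Either way, standardise age, sex, supplier, body mass and diet. House them singly with equal nesting material, and minimise noise and cage changes.

Automating torpor detection cuts both labour and disturbance. Infrared nest sensors or motion detectors are inexpensive, while implanted telemetry gives more precise staging if fitted at least two weeks before cooling. Staff can then combine a daily welfare check with a list of animals due for collection.

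Define stages from each animal's own record, for example 48 hours into torpor after at least three complete bouts. Once several are cycling, collect on fixed days from whichever qualify. Arousals induced by handling are easy to schedule, but wait for spontaneous ones if natural rewarming is the question.

Size the spares from past cohorts and set a cutoff, such as twelve weeks of cold if freely fed. Non-hibernators make a useful, although self-selected, comparison group. Results may vary by colony and food, so try the changes on part of one cohort first, comparing time to first bout, sustained cycling, weight loss and usable samples.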